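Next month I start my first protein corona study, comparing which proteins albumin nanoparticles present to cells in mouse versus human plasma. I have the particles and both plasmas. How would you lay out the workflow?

I'd pair proteomics with an accessibility assay, because mass spectrometry tells you what is bound, but not what cells can see. Pilot the separation first, since albumin particles can pellet poorly.

- Measure size and zeta potential before and after exposure. Match the plasmas' anticoagulant and handling, remembering that EDTA blocks complement activation.
- Incubate about 0.5 mg/mL particles in at least 50% plasma for an hour at 37 °C, using three or more independent pools per species. Spin the plasma beforehand to remove aggregates.
- Pellet and wash three times in PBS, starting around 16,000 g for 20 minutes and changing tubes at the end. If recovery is poor, use size exclusion, watching for coeluting lipoproteins.
- Process plasma alone and particles alone identically, to reveal background.
- Digest with trypsin for label-free LC-MS/MS, including the starting plasmas, and compare enrichment across species by orthologue.
- Probe leading hits on intact particles with antibodies validated for each species. Labelling in buffer can greatly overstate accessibility, probably because loosely bound proteins screen epitopes in plasma. Albumin particles may differ, so compare buffer with 50% plasma verifiably depleted of the free target. If signal drops, wash plasma-exposed particles and label in buffer to check for protein loss, and read prelabelled particles in plasma to check for optical interference.
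- Then test uptake with receptor blocking, including in plasma. Use cells of the matching species without fetal bovine serum, which would alter the corona.

Talk to your proteomics facility now, as particle albumin will dominate the digest and eluting the corona first may help. Your albumin will also be foreign to at least one plasma, so include its sequence in both searches and consider that when interpreting differences.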